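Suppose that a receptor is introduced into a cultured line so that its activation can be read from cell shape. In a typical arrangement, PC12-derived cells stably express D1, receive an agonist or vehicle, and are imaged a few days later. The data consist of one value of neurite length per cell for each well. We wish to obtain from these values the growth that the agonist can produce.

Length accumulates, so as a rough model we can write

L = L₀ + t × g(S),

where L₀ is the starting length, t is the assay time, and g is the growth rate, which levels off as receptor stimulation S increases.

The usual subtraction assumes that S is zero in vehicle. However, these cells store and release dopamine, and selection leaves that ability intact. Calling their own stimulus E and the added stimulus A, we actually measure

ΔL = t × [g(E + A) − g(E)].

When E is substantial, even a good agonist can give a small difference. E also acts before the assay, raising L₀. The procedure follows from controlling both terms.

1. **Keep L₀ small.** Block D1 with 10 µM haloperidol during passaging and plating, preferably from transduction. Use collagen I and RPMI containing glutamine, 10% horse serum and 5% fetal bovine serum.
2. **Let A act.** The antagonist would also oppose the test drug, so wash it out thoroughly on the day after plating.
3. **Keep E small.** The freed receptor is exposed to cellular dopamine again. Maintain 10 µM reserpine, which prevents vesicular loading, in agonist and vehicle wells alike. Determine washes and any pretreatment in a pilot.
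4. **Take the difference.** After 48–72 hours with agonist, calculate L(reserpine + agonist) − L(reserpine + vehicle). This approximates t × [g(A) − g(0)], the quantity we wanted.

The assumptions are testable. If E matters, untreated D1 cells should outgrow parental cells, and either reserpine or SCH-23390 at 10 µM should suppress the excess. If only the antagonist succeeds, dopamine may remain or the receptor may be constitutively active. If growth capacity survives, 10 µM SKF81297 should restore outgrowth within 48 hours. MEK inhibition (10 µM U0126) should reduce that response, while PKA inhibition (30 µM H89) should spare it.

E is inferred from pharmacology in one line, and these single doses are not validated for ranking potencies.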